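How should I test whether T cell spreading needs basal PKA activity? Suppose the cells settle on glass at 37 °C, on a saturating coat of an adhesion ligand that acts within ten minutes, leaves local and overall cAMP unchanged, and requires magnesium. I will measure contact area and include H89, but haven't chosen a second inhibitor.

Best answer: The customary partner, Rp-8-CPT-cAMPS, competes with a messenger, and you would be using it under maximal stimulation. That pairing can give false negatives when the stimulus raises the messenger enough to displace the drug.

This probably happens in CEM cells, where CXCL12 raises cAMP, partly through calcium, despite signalling through Gi. There, you should cut the chemokine three- to fourfold before calling H89's effect off-target.

Your ligand produces no extra cAMP, however, so the antagonist faces the same competition before and after contact. Diluting the coat would gain nothing. Keep it saturating, pretreat with Rp-8-CPT-cAMPS (200 µM for 30 minutes is a reasonable start), and compare spreading with vehicle and H89, each against its own unstimulated baseline.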